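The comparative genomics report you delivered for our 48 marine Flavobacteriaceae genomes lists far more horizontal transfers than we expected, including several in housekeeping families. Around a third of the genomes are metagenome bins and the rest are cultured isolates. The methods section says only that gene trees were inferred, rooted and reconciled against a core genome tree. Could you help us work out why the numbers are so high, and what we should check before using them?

The likeliest cause is gene tree error being counted as transfer, with the bins adding to it. Please treat the counts as provisional. Our methods section should have given you the software, rooting method, event costs and support filtering, and we need to supply those.

These are the checks, in order:

- Weak branches can each produce false transfers, especially in conserved housekeeping genes. See whether the conflicts have at least 95% ultrafast or 80% standard bootstrap support. If not, reconcile with ALE or AleRax, which allow for that uncertainty.
- Contamination in bins mimics transfer, and missing genes can do so too. Run CheckM2 and GUNC, aiming for over 90% completeness and under 5% contamination, and inspect the coverage and neighbouring genes of suspect contigs.
- Wrong roots or cheap transfers can inflate totals. Try alternative roots and higher transfer costs, keeping events that persist. Include minimal ancestor deviation (MAD) roots, since those chosen by parsimony reconciliation drift toward the tips in transfer-rich families, though rerooting may not lower the count.
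- Core tree errors make many families show the same transfer. If one donor and recipient pair dominates, recheck that node.

The quickest way to separate these is to rerun the isolates alone, alongside random subsets of the same size, since fewer genomes give fewer transfers anyway. A much larger drop for the isolates implicates the bins, while a similar drop points to the trees or settings.

Plenty of transfer is real in this group, particularly in polysaccharide utilisation loci, but housekeeping cases need individual inspection before you cite them.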